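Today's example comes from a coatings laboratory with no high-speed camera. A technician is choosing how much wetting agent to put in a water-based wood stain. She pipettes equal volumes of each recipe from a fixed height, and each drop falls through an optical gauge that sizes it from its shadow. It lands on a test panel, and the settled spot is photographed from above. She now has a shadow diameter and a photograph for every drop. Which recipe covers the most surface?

Most of you would divide spot diameter by shadow diameter and pick the largest answer. But think about what casts that shadow. A pipetted drop containing wetting agent may have bubbles inside, and the gauge measures the outline of liquid and air together. If a quarter of the drop is air, geometry lowers your answer by nearly a tenth for the same spot. If richer recipes trap air more often, your ranking can run backwards, however many drops you measure.

She dispensed equal amounts of liquid, so she should trace each spot's area, A, at a common time and rank by that. If she wants a dimensionless figure, she calculates Dₗ = (6V/π)^(1/3) from the pipetted volume and reports √(4A/π)/Dₗ.

Now, the evidence on bubbles is thin and comes from droplets on leaves, so she should check her own. Do the shadow diameters exceed Dₗ by more than the scatter without wetting agent? If so, she should photograph some drops and weigh a batch. She should also repeat the ranking with bubble-free drops, because a bursting bubble can enlarge a spot.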